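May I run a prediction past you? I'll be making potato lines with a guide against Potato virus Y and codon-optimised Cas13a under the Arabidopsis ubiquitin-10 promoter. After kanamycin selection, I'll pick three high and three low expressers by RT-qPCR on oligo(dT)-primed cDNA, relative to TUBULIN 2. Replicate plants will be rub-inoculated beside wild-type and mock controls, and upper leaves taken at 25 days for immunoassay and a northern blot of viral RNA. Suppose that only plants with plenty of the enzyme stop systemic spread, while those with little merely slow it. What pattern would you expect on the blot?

The prediction depends first on getting from transgene to working enzyme. The Cas13a transcript should be polyadenylated, so oligo(dT) priming will capture it, after which it must be translated and the protein loaded with guide. Transcript could misrepresent protein, but reversing the groups would require differences in translation or stability large enough to outweigh the gap between the selected extremes. These lines share a coding sequence, untranslated regions and genetic background, and differ mainly through insertion site, copy number and silencing, which largely show up in transcript abundance. Neighbouring lines might swap rank, but high and low groups are unlikely to.

The viral RNA then replicates in the rubbed leaf, moves between cells and enters the phloem. Residual inoculum stays on that leaf, so signal in upper leaves reflects systemic infection. RNA cut by Cas13a loses its protection at the new ends and should mostly be degraded, leaving at most a faint smear. RNA packaged in virions is released by denaturing extraction and is counted.

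Timing is the other consideration, since a delayed infection can eventually reach the wild-type plateau. Systemic infection of potato takes roughly two to three weeks, however, so day 25 is not far into accumulation. A delay of a week or so should still be visible, although a very slight one might not be.

The expected blot therefore shows a strong genomic band at about 9.7 kb in inoculated wild type, a weaker and more variable band of the same size in low expressers, and no detectable band in high expressers or mocks, given comparable loading. The weakest lines may approach wild type, and discrete cleavage products need not appear. The immunoassay should follow the same order, with high expressers near mock background.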